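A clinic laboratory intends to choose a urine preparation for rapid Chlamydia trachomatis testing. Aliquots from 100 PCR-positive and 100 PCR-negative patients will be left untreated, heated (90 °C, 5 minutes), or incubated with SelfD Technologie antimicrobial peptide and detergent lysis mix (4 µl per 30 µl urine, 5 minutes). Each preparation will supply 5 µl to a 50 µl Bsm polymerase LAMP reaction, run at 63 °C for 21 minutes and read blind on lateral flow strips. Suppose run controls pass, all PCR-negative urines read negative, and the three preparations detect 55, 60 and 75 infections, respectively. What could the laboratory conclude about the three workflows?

LAMP conditions are usually established with purified DNA, which is accessible and free of inhibitors. Your urine offers neither guarantee, since chlamydial DNA is partly enclosed in tough elementary bodies and urine can slow the polymerase. Your comparison tests how well each preparation copes with that material.

The peptide and detergent could themselves inhibit amplification. However, only about 0.6 µl of lysis mix reaches each reaction, or 1.2% of its volume, and any inhibition is already counted in the 75 detections. It might limit that workflow's performance, but it cannot explain away its lead.

The other question is whether the gaps could be chance, which depends on the paired results. The gain of 20 over untreated urine passes McNemar's test at the 5% level however the positives overlap. The gain of 15 over heating would fail only if those methods disagreed on roughly half the infected patients, which is unlikely when both should detect the heavier infections. The five-case gain from heating is much less convincing.

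You can conclude that peptide and detergent lysis is the most sensitive of these workflows under the tested conditions, detecting 75% of PCR-positive cases (95% interval roughly 66–83%), against 60% with heating and 55% untreated. Each showed 100% specificity, with a lower confidence limit near 96%. I would take the lysis workflow forward, while noting that it still misses a quarter of infections, so a negative result cannot rule one out.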